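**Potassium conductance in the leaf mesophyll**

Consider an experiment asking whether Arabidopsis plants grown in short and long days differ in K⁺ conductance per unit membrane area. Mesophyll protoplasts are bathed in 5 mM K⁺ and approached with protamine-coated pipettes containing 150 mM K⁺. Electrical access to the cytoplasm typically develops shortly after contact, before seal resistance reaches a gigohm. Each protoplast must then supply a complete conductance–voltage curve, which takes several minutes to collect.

Hold such cells at a command of 0 mV, both while they settle and between pulses. Set this value before contact, because the moment of break-in cannot be chosen. The holding current usually subsides to a steady level within ten minutes. Then verify access and input resistance with small steps, since little current flows near zero even through a poor seal.

The conventional hold of −60 to −80 mV is attractive because it lies near the potassium equilibrium potential. In protoplasts that open without a gigaseal, however, it often provokes an increasing inward current that ends the recording. Short negative excursions are tolerated, so one-second steps may span +120 to −160 mV if separated by 20–30 seconds at 0 mV.

The price is that roughly two-thirds or more of the AKT2-like conductance can remain active, and leak subtraction would remove real signal. Measure conductance from the slope of a fast ramp after each step, and include a background term in the Boltzmann fit.

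This practice reflects experience in a single laboratory, and its mechanism is unknown. Check drift and survival in pilot cells before adopting a more negative hold.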